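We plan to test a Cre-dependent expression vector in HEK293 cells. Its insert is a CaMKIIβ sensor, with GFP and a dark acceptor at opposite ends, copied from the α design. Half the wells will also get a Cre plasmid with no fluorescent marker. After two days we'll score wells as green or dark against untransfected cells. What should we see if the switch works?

**Best answer:** Bleed-through is the usual worry, but your Cre plasmid contributes no fluorescence.

More interesting is the tag layout borrowed from a related protein, since attachments can block interactions despite good expression. Related bacterial proteins can need a reporter at opposite ends to be delivered efficiently into host cells, possibly because it masks a signal. Your layout preserves α holoenzymes but appears to leave much of β in smaller species. Because sustained activity requires phosphorylation between neighbours, anyone comparing amplitudes or decays must verify assembly.

You, though, are asking only whether the protein gets made. GFP glows whether or not its carrier joins a holoenzyme, so poor assembly can't change your score. Run the test as planned, expecting green wells with Cre and essentially dark ones without it.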